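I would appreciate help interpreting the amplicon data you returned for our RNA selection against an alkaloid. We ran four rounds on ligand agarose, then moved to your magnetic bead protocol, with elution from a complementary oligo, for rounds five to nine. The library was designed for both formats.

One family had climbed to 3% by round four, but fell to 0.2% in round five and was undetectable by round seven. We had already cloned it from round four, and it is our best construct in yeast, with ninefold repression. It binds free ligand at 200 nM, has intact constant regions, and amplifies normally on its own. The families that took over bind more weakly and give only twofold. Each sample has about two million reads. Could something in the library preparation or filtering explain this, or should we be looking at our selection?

I would look at the selection. The fifteenfold drop coincides with the format change, and your family probably binds well but performs poorly in capture and release. Ligand agarose rewards binding, whereas the bead protocol requires RNA to pair with the oligo and then let go when ligand binds. An aptamer that folds the docking site into its own structure is therefore washed away, however well it regulates. Neither format selects directly for repression in yeast.

Library preparation or filtering is unlikely to explain it, given the intact constant regions and normal amplification. The fall from roughly 60,000 reads to 4,000 is also far beyond sampling noise. To exclude a processing loss, search the raw reads in both orientations and run family-specific qPCR on the round four, five and seven pools.

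The most informative experiment is one bead cycle with your clone alongside a late winner, measuring flow-through, washes, ligand eluate and beads, with a buffer-only elution as the control.

- If the clone is in the flow-through, its fold probably hides the docking site. This is my first guess, and heating and slowly cooling it with the oligo may help.
- If it stays on the beads, ligand cannot displace the oligo efficiently. Try a longer elution or an oligo one or two bases shorter.
- If it leaves in the washes, the duplex is too weak or is displaced by the RNA's own folding, so try a slightly longer oligo.

If it captures and elutes normally, check its binding and yield through reverse transcription under your selection conditions.

For finding switches, I would keep your ninefold construct as the lead and screen the round four pool directly in yeast, sorting for high expression without ligand and then low expression with it. Also test other families that rose through round four and collapsed in round five, since good switches may have been lost for the same reason. If you need more enrichment first, continue from round four on agarose alone with free ligand elution, saving every round. Screen those pools even if most clones are inactive, since agarose does not reward switching and strong switches may be rare. Finding one at frequency f with 95% probability takes about 3/f clones, or 300 at 1%. To improve the lead itself, vary the length and stability of its closing stem, or screen a lightly doped library in yeast.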